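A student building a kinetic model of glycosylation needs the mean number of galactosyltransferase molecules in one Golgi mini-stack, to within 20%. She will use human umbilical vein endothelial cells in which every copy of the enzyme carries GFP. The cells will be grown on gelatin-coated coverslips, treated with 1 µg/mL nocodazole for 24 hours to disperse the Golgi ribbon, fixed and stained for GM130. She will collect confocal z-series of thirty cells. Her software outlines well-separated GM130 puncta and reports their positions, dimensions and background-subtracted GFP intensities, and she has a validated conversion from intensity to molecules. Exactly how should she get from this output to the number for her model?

The software measures fluorescence per GM130 punctum, whereas the model needs molecules per mini-stack. The conversion to molecules is validated and every enzyme copy is tagged, so neither calibration nor an unlabelled pool is a serious objection. Thirty cells should give adequate precision, provided cells are treated as the replicates. Enzyme in the endoplasmic reticulum is properly excluded from a per-stack count.

The weak assumption is that one punctum is one mini-stack. Nocodazole disperses the ribbon, but does not guarantee that every fragment is a single unit. Two stacks that remain joined, or lie closer than the microscope resolves, can form one object well separated from everything else, though laboratories report mixed results on such pairing. If just 30% of puncta were pairs, the simple mean would be 30% too high, already outside her tolerance. More cells would not remove that bias, and a median would not reliably do so either.

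Her output can address this. Pairs should be longer and carry roughly twice the GFP, so the joint distribution of size and intensity should show a basic population and its multiples. Simply discarding bright objects would be wrong, since it would also remove enzyme-rich single stacks. Size must support the assignment, with lateral dimensions preferred because axial blur is severe.

GM130 also marks the cis face, while galactosyltransferase lies towards the trans face. The offset is comparable to the optical resolution, so a tight outline could lose real signal. With isolated objects, a modest margin fixes this without capturing neighbours.

She should integrate GFP within outlines expanded by about 0.3 µm and convert to molecules. She should then fit lateral size and intensity jointly as single stacks and integer multiples, divide each cell's summed molecules by its inferred number of stacks, and average across cells with a bootstrap interval. Multi-stack puncta are an unproven but substantial risk, and I am only moderately confident that this correction will achieve 20% accuracy.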